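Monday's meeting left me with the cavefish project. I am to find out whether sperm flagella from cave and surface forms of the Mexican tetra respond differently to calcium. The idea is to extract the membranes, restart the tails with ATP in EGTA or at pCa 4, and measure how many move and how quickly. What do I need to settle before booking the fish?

ATP comes first. My instinct is to take whatever gives the quickest beat in EGTA, but in demembranated zebrafish sperm, exceeding 50 µM buys that speed at the cost of fewer reactivated cells. The cost rises at pCa 4, where 150–200 µM can stop beating completely. That is zebrafish, so for tetras it is my working assumption. I could otherwise mistake a poor ATP choice for strong calcium sensitivity.

One preparation from each form will guide the choice. I'll divide each among four drops, with 50 or 200 µM ATP in either 0.1 mM EGTA or 0.1 mM calcium chloride, and 50 µM ADP throughout. I'll keep the sperm on ice, film within an hour of collection, and count beating and still cells.

The higher dose stays only if it roughly matches or exceeds the lower one's beating fraction in both solutions, for both forms. I expect it to lose cells, mostly in calcium. On that result, I'll run all cave and surface samples at 50 µM ATP with 50 µM ADP.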